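The rotarod is meant to measure coordination by timing how long a mouse stays on a turning rod. Impaired mutants fall early when new to it, but experienced ones can match healthy mice, possibly because practice makes up for the defect.

Cold, short days are used to halt egg development in fruit flies. Yolk is scarce by about three weeks, yet reappears with further weeks of cold, probably as the arrest wears off. In each case, the experimenter keeps conditions the same while the animal changes, and a late observation misses the earlier effect.

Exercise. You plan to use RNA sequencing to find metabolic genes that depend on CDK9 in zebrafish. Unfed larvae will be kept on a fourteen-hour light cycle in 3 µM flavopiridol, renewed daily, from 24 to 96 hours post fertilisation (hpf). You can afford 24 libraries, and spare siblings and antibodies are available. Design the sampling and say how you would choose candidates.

Solution. Flavopiridol is the unchanging condition, and a larva at 96 hpf is comparable to the experienced mouse or long-chilled fly. Genes that fell initially may have recovered, and would be missed or even classed as repressed by CDK9.

The comparison supplies neither mechanism nor timing. For this regimen, it is known that phosphorylation of CDK9's target, polymerase II Ser2, can be normal again by 96 hpf despite renewal. Cdk9 protein rises, and gata4 changes from reduced to elevated.

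Sequence three treated and three vehicle pools at each of 28, 48, 72 and 96 hpf. Blot matching pools for phospho-Ser2, total polymerase II, Cdk9 and a loading control, and express normalised phospho-Ser2 relative to same-age controls. Choose candidates from genes reduced at the earliest times when that ratio is clearly under one. Label subsequent reversals as possible rebound, even if the ratio stays low.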